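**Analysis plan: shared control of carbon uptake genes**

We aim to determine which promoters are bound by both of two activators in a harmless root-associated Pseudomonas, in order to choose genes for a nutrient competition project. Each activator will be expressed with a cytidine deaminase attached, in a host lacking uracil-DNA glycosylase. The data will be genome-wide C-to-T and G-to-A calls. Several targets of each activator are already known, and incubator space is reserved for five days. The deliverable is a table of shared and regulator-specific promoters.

**Rationale.** Harvest time will be settled before any target lists are compared. Using all five days would assume that heritable edits keep rising in frequency. They can instead peak near the end of the first day and then fade across promoters, probably through selection against mutated cells. Without new editing, a growth deficit s multiplies the odds of being edited by 2^(−sg) over g generations, so a 10% deficit halves the odds in ten generations. Unequal losses in the two strains could make a shared promoter look specific.

**Constructs and growth.** A highly active deaminase will be attached by a short linker at the end farther from each DNA-binding domain. Three independent cultures per fusion will be induced at an OD600 of about 1.0 and diluted fivefold into fresh inducer every 12 hours.

**Harvest selection.** Pellets will be banked at 0, 12, 24, 36, 48 and 72 hours. We will Sanger sequence several strong and weak known targets and track the most edited base of each. Each fusion will be analysed at its own maximum, because support for a general 24-hour optimum is thin. If these measurements cannot be made, we will use 24 hours. A later decline at all targets will not alone count as construct failure.

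**Variant calling.** Selected pellets will be sequenced at about 100-fold coverage. We will retain variants common to all three cultures, subtract those in parent, empty-vector and deaminase-only controls, and flag sites that also recur with unrelated regulators.

**Comparison.** We will seek motifs within 100 bases on each side of promoter edits and then intersect the promoter lists. Editing frequencies will not be used to rank affinity. A promoter edited by only one fusion will be listed as provisionally specific, since a lack of edits does not exclude binding. Candidates will undergo binding assays with both proteins before entering the competition project.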